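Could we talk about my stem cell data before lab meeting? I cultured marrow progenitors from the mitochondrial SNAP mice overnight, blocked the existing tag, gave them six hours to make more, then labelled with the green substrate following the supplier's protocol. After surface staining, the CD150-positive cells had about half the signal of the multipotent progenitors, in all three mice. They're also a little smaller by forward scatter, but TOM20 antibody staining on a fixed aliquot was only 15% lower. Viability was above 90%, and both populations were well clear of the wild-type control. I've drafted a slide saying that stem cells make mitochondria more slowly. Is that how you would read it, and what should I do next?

I'd hold that slide. Stem cells efflux dyes strongly, so they may simply label less completely. The small TOM20 difference argues against mitochondrial mass explaining it, but doesn't measure synthesis.

Repeat with and without 50 µM verapamil, added 15 minutes before and during both blocking and labelling. Include unblocked cells for total labelling and a sample labelled immediately after blocking for background. If the gap closes, efflux explains it. If it persists, label after fixation and permeabilisation, since verapamil doesn't cover every pump.

Faster mitophagy might also remove reporter during the six hours or the supplier's warm washout. Wash and stain cold, read immediately, and compare aliquots rested warm with and without 20 nM bafilomycin A.

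A gap that survives these checks, normalised to total reporter, would support slower reporter production, though I'd check global translation with OPP before calling it specific to mitochondria. For now, title the slide "CD150-positive cells show lower new SNAP labelling".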